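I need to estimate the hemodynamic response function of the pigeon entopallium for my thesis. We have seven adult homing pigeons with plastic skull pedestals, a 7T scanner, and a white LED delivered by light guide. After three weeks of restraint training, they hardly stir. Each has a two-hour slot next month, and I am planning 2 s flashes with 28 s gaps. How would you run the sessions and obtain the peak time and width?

Most people would begin with flashes alone, avoiding rewards to keep the data clean. Yet pigeons that hardly stir are often asleep. That should dilute your average, and censoring may leave too few trials. Pair every flash with a drink instead.

1. Obtain approval for water deprivation on the preceding night, ending as soon as scanning finishes.
2. Fasten the pedestal firmly without obstructing the lower jaw. Verify that each bird drinks from a beak-tip reservoir with separate delivery and suction pumps. Expect drinking to shift the head by well under a tenth of a millimeter.
3. Provide about 0.2 ml for 1 s of each flash, with no response requirement, over five 30-trial runs.
4. Record a piezoelectric jaw signal minus a nearby reference. If drinking ends or responses fade, check for sleepiness or satiation.
5. Use single-shot fast spin-echo, which tolerates the skull's air spaces, with TR 2 s and effective TE around 42 ms. Place saturation bands over the eyes, and mask them before realigning.
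6. Find the responsive entopallium using only the opening run. Stay within it, since jaw movement activates the nucleus basalis and reward recruits much else. Detrend the other four runs, scale each trial to percent change from its 2 s prestimulus baseline, and average.
7. Fit the stimulus boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Begin at α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25. Use pilot data to bound the weakly determined undershoot.

Look for a peak of roughly 1% at about 5 s, with a half-maximum width of 4–6 s. These expectations have a thin basis, and water's advantage is a practical observation, so watch the eyes in your first sessions. In the thesis, describe the stimulus as light plus water. Regression cannot disentangle the pair, so a purely visual estimate needs additional trials of each by itself, with the eyes monitored.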